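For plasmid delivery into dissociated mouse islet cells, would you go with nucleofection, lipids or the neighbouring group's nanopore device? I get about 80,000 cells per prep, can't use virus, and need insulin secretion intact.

I would try the neighbours' nanopore device, provided they will help with the first runs. It suits small cell numbers and is generally gentler than bulk electroporation, though you will need to confirm that secretion survives. Any method will struggle somewhat with plasmid, because adult beta cells rarely divide.

For the pilot, I would do this:

1. Rest the islets overnight, then dissociate briefly with Accutase, stopping while a few small clusters remain.
2. Seed about 10,000 cells per well on laminin-coated membranes, 2 to 3 mm across, and let them attach overnight, since delivery depends on close contact. If the group instead spins cells down and pulses within minutes, ask for alumina-coated membranes. Plain or even fibronectin-coated polycarbonate can deliver very little that soon, probably because cells have not yet sealed over the pores. The benefit is uncertain for primary islet cells, so check it against their usual surface.
3. Use a small, endotoxin-free CAG reporter plasmid at 200 to 500 ng/µl. Try the group's primary cell setting and one about 25% lower in voltage, with the DNA side negative.
4. Run both in duplicate, and use the remaining cells for untreated and pulse-only controls.
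5. At 48 to 72 hours, measure viability, expression and cell number, since staining misses cells that have detached. Then compare secretion over an hour each at 2.8 and 16.7 mM glucose, normalised to insulin content. Stain a well for insulin to confirm that the positives are beta cells.

Dispersal itself blunts glucose responsiveness, so compare against equally dissociated controls. Reaggregating 500 to 1,000 cells per low-attachment well for two or three days often improves it.

Lipids are the better choice if a few positive cells are enough, as for imaging or patch clamping. Start with about 100 ng of DNA and 0.3 µl of Lipofectamine 2000 per well of a 96-well plate, and expect low efficiency. I would put nucleofection last, because even the 20 µl format could use a whole prep on one condition, with substantial losses. It becomes reasonable if you can pool mice.

With partial transfection, untransfected cells can mask your construct's effect on bulk insulin release. Cotransfecting human growth hormone or a proinsulin luciferase reporter lets you follow secretion from the transfected cells alone. If efficiency stays too low and transient expression will do, switch to modified mRNA.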